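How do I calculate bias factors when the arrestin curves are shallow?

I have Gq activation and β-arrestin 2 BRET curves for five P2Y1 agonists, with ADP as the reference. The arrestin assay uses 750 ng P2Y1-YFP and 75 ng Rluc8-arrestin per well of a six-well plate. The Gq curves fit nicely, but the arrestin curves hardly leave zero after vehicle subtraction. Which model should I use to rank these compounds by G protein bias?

**Best answer:** Hold off on fitting, because your transfection may have erased the arrestin responses. P2Y1 has constitutive activity, and in excess it can occupy arrestin before you add anything. Vehicle subtraction conceals that raised starting point. With even your reference nearly flat, no model can give a meaningful ranking.

First subtract the donor-only acceptor/donor ratio from your raw vehicle ratio to see the baseline. Then keep arrestin at 75 ng and step receptor from 1,000 ng down to 1 ng in roughly threefold dilutions, topping up with empty vector. Merely halving it could leave you on the plateau.

At every step, read vehicle, 10 µM ADP and 10 µM MRS2500, an inverse agonist, after 15 minutes. If excess receptor is responsible, dilution will lower the baseline, shrink the MRS2500 drop and uncover an ADP rise. Make sure donor counts hold steady.

Take the dose with the biggest repeatable rise over vehicle and rerun all five agonists. Collect the Gq curves at comparable receptor expression, then calculate bias relative to ADP.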